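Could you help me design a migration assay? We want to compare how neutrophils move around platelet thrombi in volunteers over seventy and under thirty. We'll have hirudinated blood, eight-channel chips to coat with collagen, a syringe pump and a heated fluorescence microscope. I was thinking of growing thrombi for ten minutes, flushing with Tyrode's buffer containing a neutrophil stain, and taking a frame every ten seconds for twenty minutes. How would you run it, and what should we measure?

The most important change is to skip the flush and film with whole blood still flowing. At low shear in this system, healthy neutrophils crawl preferentially upstream and usually remain near thrombi. Washing out the blood at 200 s⁻¹ slows them and abolishes the upstream bias, and so does stopping the pump. Both of your age groups could end up looking impaired.

Coat the chips with fibrillar type I collagen at 0.2 mg/mL for 90 minutes at 37 °C. Use hirudin at 525 ATU/mL, and put your neutrophil and platelet stains directly into the blood. Adopt these conditions together before adjusting any of them.

Set the pump to give a wall shear rate of 100 s⁻¹, and load enough blood for the full thirty minutes plus the tubing. Resist running faster. Upstream crawling persists in blood at 200 s⁻¹, but fewer donors show clear movement toward thrombi, and at 300 s⁻¹ most cells travel downstream.

For each cell, measure speed, angle to the flow and distance to the nearest thrombus. Compare the distances with those from random tracks of matching length and speed, and summarize by donor. Expect clear proximity in most healthy volunteers, though not every one.

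If one of your stains really requires a flush, test that step on a few healthy donors first. Give each donor two channels at the same shear rate and confirm that the cells favor upstream movement. At ten minutes, change one channel to your buffer and the other to more whole blood. Compare speed and direction at equal times after the change. If only the flushed cells decline, keep the blood and choose another stain. If both sets decline, look at elapsed time or the changeover. If neither does, the flush is acceptable for the period you tested.

For the age comparison, start with prestained whole blood at 100 s⁻¹ from first frame to last.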